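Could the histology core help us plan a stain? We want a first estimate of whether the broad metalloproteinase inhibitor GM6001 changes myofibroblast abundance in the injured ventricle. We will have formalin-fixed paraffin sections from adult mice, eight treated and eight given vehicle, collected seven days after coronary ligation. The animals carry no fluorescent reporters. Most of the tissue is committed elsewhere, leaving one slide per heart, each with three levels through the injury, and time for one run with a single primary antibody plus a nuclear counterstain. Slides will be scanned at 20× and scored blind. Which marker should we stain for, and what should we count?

Seven days after ligation, I expect granulation tissue rich in myofibroblasts around a necrotic core. With one antibody and no reporter, alpha-smooth muscle actin is the natural candidate, since it reflects the contractile state that defines these cells and stains well in paraffin.

Its familiar weakness is that vascular smooth muscle and some pericytes also express it. At 20×, though, most vessel walls are recognisable and can be excluded, and they provide a positive control on every slide. Vimentin would include leukocytes and endothelium, PDGFR-alpha would include resting fibroblasts, and secreted periostin is hard to assign to cells. None would answer this question better.

Does the drug undermine the marker? GM6001 might alter TGF-beta activation or matrix tension and so reduce actin expression, but fewer cells reaching the contractile state is part of the effect being sought. It could also slow clearance of dead muscle, leaving a larger core that dilutes a count over the whole infarct. I can handle that by using viable injured tissue as the denominator.

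The reagent needs more thought. The usual clone, 1A4, is a mouse antibody, and its routine detection works cleanly on human tissue. A mouse infarct contains leaked mouse immunoglobulin, which an anti-mouse secondary would also detect. With no second run available, I would avoid that risk by using a rabbit primary. Chromogenic detection also sidesteps the autofluorescence of dead myocardium.

I would stain all sixteen slides together with a rabbit monoclonal against alpha-smooth muscle actin, at the core's established dilution for mouse paraffin sections, with DAB and haematoxylin. Count nucleated, positive cells outside vessel walls per square millimetre of granulation tissue and border zone, averaging the three levels to give one value per mouse. My two precautions are to outline those regions from tissue morphology, independently of the brown signal, and to record the excluded necrotic area. I am confident this is the right stain for a first estimate, although eight mice per group could easily miss a modest change.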